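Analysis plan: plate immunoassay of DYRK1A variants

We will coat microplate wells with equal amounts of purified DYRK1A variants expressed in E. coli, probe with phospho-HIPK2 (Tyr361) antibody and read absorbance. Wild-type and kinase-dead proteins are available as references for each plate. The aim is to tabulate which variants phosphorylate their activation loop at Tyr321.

Signal that vanishes with catalytic activity can come from any autophosphorylated residue, because inactivating a kinase removes them all. The two references alone therefore cannot assign absorbance to Tyr321. On immunoblots of truncated rat DYRK1A from bacteria, this antibody (PA5-13045) recognizes even Y321F, where the target cannot accept phosphate. Whether that carries over to coated wells isn't established, so we will not presume specificity.

Before any residue is named, we will produce Y321F in our own system, blot equal amounts of it, wild type and kinase-dead protein in adjacent lanes, and include all three on the plate.

If Y321F exceeds the kinase-dead background, the antibody will be treated as not site-specific. If it falls to background, that will count toward specificity only with evidence that the mutant still autophosphorylates elsewhere, since this substitution can weaken the enzyme. Y321F absorbance will not be subtracted as a blank, because the mutation might redirect phosphorylation.

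By default, signal present in wild type and absent from kinase-dead wells will be tabulated under "tyrosine autophosphorylation".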